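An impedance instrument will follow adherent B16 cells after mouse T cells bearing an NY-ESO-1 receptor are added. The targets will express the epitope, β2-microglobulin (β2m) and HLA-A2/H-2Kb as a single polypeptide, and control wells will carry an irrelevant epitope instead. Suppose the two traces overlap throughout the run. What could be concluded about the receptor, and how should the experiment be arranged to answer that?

Impedance falls as targets die and detach. An antigen-specific fall requires both functional T cells and a recognizable target, so overlapping traces cannot tell you which is missing.

The target can indeed be responsible. On B16, NY-ESO-1 hybrid trimers with mouse β2m and Y84A or a disulfide trap leave T cells unresponsive even though they readily kill peptide-pulsed cells.

It follows that you must hold the T cells constant and change the presentation. Add wells of B16 expressing the untethered hybrid, with and without a pulse of 10 µM NY-ESO-1 C9A peptide. Pretreat all targets with IFN-γ and use two T cells per target. A specific fall only in the pulsed wells shows that the receptor works and points to the trimer.

It also follows that you should begin with a trimer known to support killing, which combines the human β2m leader, human β2m, native Y84 and H74L. Since the contribution of each feature is unresolved, build in all four and reserve pulsed wells on the same plate.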